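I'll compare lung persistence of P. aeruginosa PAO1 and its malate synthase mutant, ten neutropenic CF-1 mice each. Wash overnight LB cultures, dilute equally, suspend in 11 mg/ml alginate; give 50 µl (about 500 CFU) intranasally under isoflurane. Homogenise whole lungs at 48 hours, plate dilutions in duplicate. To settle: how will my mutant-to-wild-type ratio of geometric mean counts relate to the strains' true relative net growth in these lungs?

Let's write each final count as the live dose deposited multiplied by net fold growth. Our ratio of geometric means is then the starting ratio multiplied by the relative net growth we want.

Could the starting ratio be far from one? We dilute equally without matching viable counts, so any difference between cultures carries through. But growth in LB runs mainly on amino acids and needs little from malate synthase, so we expect similar overnight densities, roughly within 1.5-fold. Sampling 500 cells adds only about 22 cells of noise, or 4%. Delivery of viscous alginate might vary twofold between mice, but it favours neither strain, and with ten per group it leaves roughly 1.4-fold uncertainty in the ratio. Side by side, these effects are each under about 0.2 log, whereas a tenfold defect is a full log. To fake that, we would need 90% fewer live mutant cells delivered, and nothing in this shared handling suggests it.

Does anything saturate? Going from 500 cells to a rough ceiling of a hundred million takes about 18 doublings, so we would reach it by 48 hours if net doubling, including lag and killing by macrophages, averaged under about 2.7 hours. That is possible in neutropenic mice, and a slower mutant could then close the gap. However, the small dose leaves about five logs of room, and any plateau would be part of the true net growth over this interval. Very high counts in both groups would only stop us translating the ratio into a growth rate difference.

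So we expect the ratio to track true relative net growth over 48 hours, to within roughly twofold from dosing, plus ordinary variation between mice. A ratio of 0.1 means about tenfold less net expansion by the mutant. Plating both inocula lets us divide out the small starting difference.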